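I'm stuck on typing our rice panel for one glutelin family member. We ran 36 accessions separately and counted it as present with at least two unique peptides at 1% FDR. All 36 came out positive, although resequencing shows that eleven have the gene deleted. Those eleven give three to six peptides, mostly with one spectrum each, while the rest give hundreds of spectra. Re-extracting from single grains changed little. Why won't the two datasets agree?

Your presence rule is probably too permissive, and the eleven deletions are real. In a family of similar proteins, samples lacking a gene can still yield several of its "unique" peptides, and a few single-spectrum peptides against hundreds of spectra looks like background. A 1% FDR applies across the dataset and doesn't guarantee any one call, while "unique" only means unique in your database.

Retype your existing data on coverage and abundance together, with match between runs turned off. Real protein gives strong signal along its length, while background is weak and scattered. Using only peptides exclusive to this glutelin, calculate each accession's coverage as a percentage of the residues they cover across the whole panel. Quantify non-overlapping peptides spanning that region by spectral count or peak area, normalised to other glutelins. Plot coverage against mean abundance and set cutoffs in the gap between known deletions and positives. Score patchy coverage with trace signal as probably absent, provided a glutelin expected in every accession holds steady.

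If you also want to trace the background, there are three possible causes:

1. Carryover between injections is plausible. Glutelins are extremely abundant, and re-extracting wouldn't remove material left in the LC. The stray peptides should match strong or sticky peptides in the positives and track the preceding injection. Add washes and run deletion lines first.

2. Peptides from other glutelins may be misassigned. An accession's paralogue can carry a variant missing from the reference, or deamidation can mimic a sequence difference. Add accession-specific sequences from your resequencing, search again and discard ambiguous peptides, treating leucine and isoleucine as identical.

3. Material may be transferring during preparation. Single grains make mixed seed unlikely, but flour on shared grinders or dehuskers could still do it. Use disposable tubes and beads, and include an extraction blank.

The quickest check for carryover is to plot the eleven's signals against run order. Then inject two or three deletion digests on a thoroughly washed system after a clean blank, followed by a strong positive and two more blanks. If the peptides vanish from the deletion lines but appear in the later blanks, it's carryover. If they persist, signal in the extraction blank points to preparation, while a clean extraction blank and the same few recurring peptides favour misassignment.

For a few representative accessions and any that remain ambiguous, run PCR across the deletion junction and within the gene, ideally using DNA from half of the grain you extract for protein.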